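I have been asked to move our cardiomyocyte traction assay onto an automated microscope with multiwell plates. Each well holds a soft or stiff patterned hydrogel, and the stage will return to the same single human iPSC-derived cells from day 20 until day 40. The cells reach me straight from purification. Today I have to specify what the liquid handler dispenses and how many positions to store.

My instinct is to load glucose medium so the cells can recover, and a quick commissioning run would reward me with larger, more forceful cells. But I need them alive three weeks later. On glucose they tend to lose strength and die earlier, with the stiff wells suffering most, and automation changes none of that.

So the reservoir gets what they were purified in: RPMI 1640 without glucose, with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. That can carry them to the end with no recovery step. I will plate around day 17 with 5 µM Y-27632 and 5% KnockOut Serum Replacement added, program their washout at 24 hours, and schedule exchanges at two-day intervals. Imaging falls on days 20, 30 and 40, and I must verify that cells follow 1 Hz pacing.

Positions needed equal final cells divided by retention, so finishing with 50 on soft gels means storing about 150. Stiff wells will need more. Not every lab sees the same benefit, so my first plate will cross both media with both stiffnesses through day 40.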